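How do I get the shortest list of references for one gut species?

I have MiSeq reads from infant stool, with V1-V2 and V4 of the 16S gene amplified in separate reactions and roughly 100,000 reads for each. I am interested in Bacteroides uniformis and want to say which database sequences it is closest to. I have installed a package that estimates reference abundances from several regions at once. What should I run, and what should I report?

Run V1-V2 alone, V4 alone and the two jointly, then compare how tightly each run resolves B. uniformis.

You might expect two regions to leave only the candidates they share. However, the package fits read counts, assuming that each reference contributes equally wherever it amplifies. If your species is overrepresented in V4, references predicted to amplify only in V4 can be pulled in to make up the difference. Miscalled bases also lend support to near-identical entries. The joint run is better on average, but expect a substantial minority of species, perhaps a third or more, to do better with their best single region. The evidence for that fraction is thin, which is another reason to check your own case.

Start by preparing the database for your primers and read length, with two mismatches allowed per primer. Remove reads that make up less than 0.01% of their region. Also remove references with perfect primer matches in a region but no reads there, remembering that low depth can cost you a rare, real taxon.

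Next, do the three reconstructions on the whole community, leaving the settings unchanged. In each output, find all groups of indistinguishable references labeled B. uniformis. Taking only the biggest would mislead you, as errors and differing gene copies can scatter one organism across groups.

Give each reference its group's frequency divided by the group's size, then divide by the species total to get p. The effective number of candidates is exp(−Σ p ln p), so eight equally weighted references would score eight. Publish all three scores, and use the lowest-scoring run for your working list.

Should the joint run lose, look for unequal counts of your species between regions and for newcomers that amplify in only one. Shorter does not prove correct, and this selection rule has not been validated. Confirm the candidates against both sets of reads and ideally an isolate's full-length Sanger sequence, which could also reveal a sequence your database lacks.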